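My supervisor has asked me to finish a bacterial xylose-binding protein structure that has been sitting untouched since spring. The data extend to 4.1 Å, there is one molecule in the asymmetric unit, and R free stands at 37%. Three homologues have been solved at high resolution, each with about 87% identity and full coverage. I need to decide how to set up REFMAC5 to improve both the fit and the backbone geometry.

With so few reflections, I am tempted to switch on everything that might steady the model. Riding hydrogens are the first thing to resist. Although they add no parameters, they tend to push R free up by around half a percentage point in REFMAC5 beyond 3 Å. I will therefore use MAKE HYDROGEN NO. The cause is unknown and my version could differ, so I can check by running one job both ways.

Nor will I impose a low X-ray weight, because automatic weighting usually does better.

The restraints should take turns. I will make ProSMART restraints from the homologue with the lowest summed global and local r.m.s.d. and run 40 cycles without jelly-body restraints, setting EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Then I will drop those restraints and continue for 20 jelly-body cycles at sigma 0.01. Applying both at once would keep the homologue pulling to the end.

After trying the other homologues too, I will compare R free and MolProbity percentiles and inspect the difference maps.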